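When genomic BLUP (GBLUP) ranks individuals within a strongly differentiated population absent from training, fixed effects for population structure can damage even the within-population ranking. A population factor typically lowers accuracy, the correlation between predictions and phenotypes, by about 0.05 and sometimes by 0.2. Principal components (PCs) usually change little but occasionally cost as much as 0.4. Random cross-validation hides this, because the models nearly tie when the target population is represented in training. Results differ between labs, so check this in your own data.

**What should I fit?**

Use an intercept as the only fixed effect. First adjust phenotypes for design effects while preserving genetic differences among populations, because centring each population acts much like a population factor. Build the genomic relationship matrix across training and target individuals, and rank on predicted genetic values. Where this effect is established, you give up at most about 0.02 in accuracy. Accuracy in a new population can still be low, or even zero.

**Why does it happen?**

One untested explanation is that PC slopes extrapolate badly, while a population factor discards information about allele effects. Alternatively, the intercept-only model may simply rank ancestry subgroups within the target better, which would bring little benefit within a single family.

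**How do I check my data?**

Before predicting a new population, leave out each phenotyped population in turn. Compare intercept-only, population-factor and PC models on the same individuals, with paired uncertainty intervals. Score within populations, or within families if you select there. This detects harm without identifying its cause.

Examine the worst loss as well as the mean. Keep the intercept alone unless structure effects win consistently, since ties cannot exclude a large loss in another population. Wide intervals, or near-zero accuracy for every model, leave the question open.

**How far does this hold?**

The effect is established in strongly structured, densely genotyped switchgrass, using a population factor or four PCs computed with the target included. Even there, a population can escape almost unharmed. Other species and weaker structure may behave differently, but cannot be assumed safe.

**When is the usual approach right?**

Correct for structure in association testing, where ancestry can create false associations. Adjust for site and year when the same populations are grown across them. Use random cross-validation when candidates come from populations already in training. For a new population, start with the intercept alone.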